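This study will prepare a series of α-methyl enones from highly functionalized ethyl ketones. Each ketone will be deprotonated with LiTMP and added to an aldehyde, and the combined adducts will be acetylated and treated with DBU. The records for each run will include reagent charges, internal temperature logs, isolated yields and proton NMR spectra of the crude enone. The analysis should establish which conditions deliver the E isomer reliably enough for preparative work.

Final alkene geometry can depend on how warm the enolate became, so elimination cannot be assumed to converge on E. We will therefore group runs by peak enolization temperature before comparing DBU conditions. Above −30 °C, we will anticipate roughly 3:1 E/Z, while a −50 °C ceiling should strongly favor E.

Because the evidence covers few substrates, each ketone will undergo small cold and warm enolizations, followed by identical downstream steps. We will judge them only after elimination, calculating the E fraction as E/(E + Z) from crude β-vinyl integrals and confirming geometry by NOE.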